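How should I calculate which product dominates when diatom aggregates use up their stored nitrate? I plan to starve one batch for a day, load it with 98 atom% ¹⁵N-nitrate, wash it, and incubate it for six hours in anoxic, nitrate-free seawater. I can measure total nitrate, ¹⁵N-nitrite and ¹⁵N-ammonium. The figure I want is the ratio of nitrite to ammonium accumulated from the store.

Best answer: You are labeling a pool that may not be empty, so its products may carry much less label than your tracer does. Diatom stores can stay about half unlabeled after such treatment, and yields calculated against total nitrate loss then come out about half their true size.

For that to mislead, though, the dilution must affect one side of a comparison differently from the other. Both of your products come from the same store in the same vial, with no outside nitrate to change its enrichment. The labeled fraction multiplies numerator and denominator alike, and cancels.

Just use the ordinary calculation. Divide the increase in excess ¹⁵N-nitrite by the increase in excess ¹⁵N-ammonium for each vial, and report that ratio with its spread across replicates.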